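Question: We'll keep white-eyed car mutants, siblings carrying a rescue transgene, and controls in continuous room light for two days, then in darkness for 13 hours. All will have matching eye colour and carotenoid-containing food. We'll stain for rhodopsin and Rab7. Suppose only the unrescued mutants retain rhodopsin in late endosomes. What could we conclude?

Best answer: A normal-looking result under a mild stimulus is worth pausing over, since a faulty pathway can pass an undemanding test. That is the concern with early Arl8 changes in mild crumbs mutants, where dimming risks a false negative and one uses 12-hour days at 2,100–2,500 lux with dark nights.

For that to explain your rescue, though, the exposure would have to be too weak to reveal the defect. Room light on your schedule is sufficient for rhodopsin retention in white-eyed car flies, and your unrescued siblings would confirm it. You could conclude that the transgene restores rhodopsin clearance under these conditions. Keep the room lighting and the 13 dark hours as planned.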